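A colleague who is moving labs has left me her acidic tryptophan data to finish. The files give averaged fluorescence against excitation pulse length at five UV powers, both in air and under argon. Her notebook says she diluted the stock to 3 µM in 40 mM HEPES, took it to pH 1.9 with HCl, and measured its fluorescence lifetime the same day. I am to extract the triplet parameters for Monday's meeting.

The 40 mM HEPES in her diluent is the detail that matters. Tryptophan at this pH with only HCl would worry me, because its emission then increases over about 0.5–10 µs and covers up the triplet, most likely through slow protonation changes set off by the light. HEPES speeds that exchange even so far below its customary range. At her concentration, I estimate 0.8×10⁶ + 0.8×10⁹ × 0.040, or about 3.3×10⁷ s⁻¹. Exchange therefore relaxes in around 30 ns, well ahead of the triplet.

I can use these files as they stand, with no proton-exchange term. I will run the standard global fit with triplet, radical and slow dark-state components. Her measured lifetime supplies τ in the build-up rate b = σΦ·τ·kisc, where σΦ is the excitation rate below saturation. The triplet's amplitude, b/(b + kt), and relaxation rate, b + kt, then give me the intersystem crossing rate kisc and the decay rate kt. Air and argon will each get their own kt, and those are the numbers I will bring on Monday.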